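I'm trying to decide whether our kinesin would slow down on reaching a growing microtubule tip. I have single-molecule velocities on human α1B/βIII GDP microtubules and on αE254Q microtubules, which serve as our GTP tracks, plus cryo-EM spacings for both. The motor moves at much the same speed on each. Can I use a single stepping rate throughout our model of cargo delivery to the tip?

Wait until you have tested better tracks. Pure αE254Q probably has only half the cap's expansion and often has 12 protofilaments, so you could miss a real response. Start with 20% αE254Q and 80% αE254N at 10 µM total, with 1 mM GTP. Adjust Q within 5–30% until straight filaments grow at wild-type speed, then verify nucleation, stiffness and protofilament number independently. Repeat the motility assay without EB3, which changes lattice geometry. If the velocities still agree, one rate is reasonable, though your evidence comes from a mimic.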